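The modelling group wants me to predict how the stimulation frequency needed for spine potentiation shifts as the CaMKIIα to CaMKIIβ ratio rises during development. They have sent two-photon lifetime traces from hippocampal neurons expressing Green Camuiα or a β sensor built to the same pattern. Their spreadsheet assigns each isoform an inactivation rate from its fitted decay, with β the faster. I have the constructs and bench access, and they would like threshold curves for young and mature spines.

Before using the β rate, I must establish that the β sensor assembles into holoenzymes. Fluorophores at both ends leave α intact but appear to disrupt β. Since neighbour-to-neighbour phosphorylation sustains activity, a fragmented sensor should decay too quickly. The activity surviving between pulses goes as exp(−Δt/τ), for interval Δt and decay time τ, so a severalfold error in τ shifts the predicted frequency severalfold. I could manufacture the whole developmental trend, and rescaling would not remove it.

Sizing comes first. I will express both sensors and singly tagged α and β separately in HEK293 cells for two days, sonicate in buffered saline and ultracentrifuge. The supernatants go over Superose 6, monitored at 475 nm excitation and 507 nm emission. I will compare areas at the reference position and later, checking for cleavage by denaturing gel.

Next comes fluorescence correlation spectroscopy on the lysates and a monomeric control. Beads give the lateral and axial focal radii, w and z. Fitting G(t) = G(0)/[(1 + t/T)√(1 + (w/z)²t/T)] gives diffusion time T, and two-photon D = w²/(8T). Holoenzymes should be near 10 µm²/s and truncated monomers near 60, subject to my controls. One fitted value can conceal mixtures. Titrating in coexpressed untagged subunits will probe coassembly.

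Then I need mutants. One unable to bind calmodulin should be silent, and one lacking the autophosphorylation site should decay faster than its parent. An unchanged decay would be a warning.

If assembly fails, I will vary linkers, tag positions or untagged subunit levels, resize, reimage and refit. Amplitudes need their own calibration before becoming active fractions.

The β defect rests on lysate evidence, so neuronal subunits may partly rescue it, and β may really be faster. Any curves I send beforehand will show both the spreadsheet rates and equal rates, with assembly flagged as unresolved.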